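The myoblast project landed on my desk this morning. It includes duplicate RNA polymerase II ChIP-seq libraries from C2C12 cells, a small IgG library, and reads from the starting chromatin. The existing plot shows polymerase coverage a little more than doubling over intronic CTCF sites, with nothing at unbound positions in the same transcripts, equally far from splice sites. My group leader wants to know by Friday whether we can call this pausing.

These reads come from chromatin that was sheared, solubilized, and only then immunoprecipitated. Coverage therefore reflects how much DNA each site released as well as how much polymerase it held. CTCF sites can release two to three times the usual amount, enough to explain our whole bump. Unbound positions need not share that property, and sparse IgG could miss it.

The starting chromatin is my input, so I will confirm that its protocol and depth match, process it identically, and plot it at both site sets. Per bin, I will compute R = (ChIP/input at CTCF sites)/(ChIP/input at controls) and run Fisher's exact test on the four counts, calibrating the cutoff by shuffling site labels. Transcription start sites should stay enriched.

If R sits near one, I will report no detectable enrichment beyond input, although individual loci might still pause. If it is higher, I will look for an input dip and then seek independent evidence, since active genes can exceed input spuriously. To say "pausing," I want a coincident sense-strand GRO-seq peak.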